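In a stained brain section, patches where nerve fibres splay apart tend to be poor in myelin. Both features affect diffusion MRI. Relate the scan to splaying alone, and the effect of sparse myelin comes along unnoticed, so the analysis can confidently pick the wrong tissue change.

Attention tests have a similar difficulty. People who are strongly drawn to an irrelevant object have more room to improve when its location becomes predictable, so their learning scores partly record distractibility. Each of these numbers is named after one property but responds to two.

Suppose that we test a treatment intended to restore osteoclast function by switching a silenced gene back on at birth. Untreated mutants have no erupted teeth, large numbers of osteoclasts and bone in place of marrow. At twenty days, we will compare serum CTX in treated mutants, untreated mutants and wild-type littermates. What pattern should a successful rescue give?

We mean to measure cell function, but the amount of osteoclast-bearing bone will vary alongside it, as myelin and distractibility do above. Untreated mutants may have the highest CTX of all, probably because they have so many osteoclasts. A rescue could raise activity per cell while shrinking that population, so CTX might rise, fall or stay put. Expecting a rise, we could reject a treatment that works.

The imaging and attention problems can be reduced by statistical adjustment. Our obvious adjuster, TRAcP 5b, is unsafe, because both the defect and its repair may change TRAP secretion. Judge rescue by direct assay, where success should move resorption per cell towards wild type.

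1. Check marrow space by microCT. If it is filled in any group, use spleens throughout, from about six mice per group.
2. Seed one million splenocytes per well in mineral-coated 24-well plates, with 25 ng/ml M-CSF and 50 ng/ml RANKL.
3. Feed on alternate days for seven days.
4. Count multinucleated TRAP-positive cells in parallel wells, and strip the assay wells with 10% bleach.
5. Divide resorbed area by osteoclast count for each mouse, and compare the three groups.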